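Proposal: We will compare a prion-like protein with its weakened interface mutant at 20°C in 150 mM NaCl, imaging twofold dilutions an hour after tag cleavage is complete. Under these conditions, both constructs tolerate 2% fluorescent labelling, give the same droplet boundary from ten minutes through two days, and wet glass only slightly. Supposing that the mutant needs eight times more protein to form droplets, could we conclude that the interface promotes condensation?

Review: An impaired variant scored once, and early, gave me pause, because anything still on its way gets counted as a failure. Bacteria resistant to sulfonamides, for instance, grow so slowly on the drug that a two-day plate can suggest there are none. Weak prion-like constructs can likewise stay clear for 10–12 hours after cleavage, inflating their thresholds unless everything is compared after at least 12 hours.

That error requires a boundary that is still moving when you image. Both of yours settle within ten minutes and hold for two days, so the one-hour reading is sound, and the result would support your conclusion. Proceed as written, bracketing each apparent threshold between the highest clear concentration and the lowest with droplets.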